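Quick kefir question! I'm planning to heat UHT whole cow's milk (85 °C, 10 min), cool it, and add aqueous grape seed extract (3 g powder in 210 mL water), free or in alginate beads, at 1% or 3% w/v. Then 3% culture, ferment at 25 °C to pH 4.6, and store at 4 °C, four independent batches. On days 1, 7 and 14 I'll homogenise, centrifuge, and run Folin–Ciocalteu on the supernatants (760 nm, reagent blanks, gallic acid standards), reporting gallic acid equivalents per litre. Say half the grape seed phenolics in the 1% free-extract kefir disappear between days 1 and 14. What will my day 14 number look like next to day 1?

Your number will only halve if grape seed phenolics supply nearly all the colour. Folin–Ciocalteu also responds to tyrosine, tryptophan and peptides containing them, and a reagent blank removes none of that. Plain kefir supernatant can give roughly tens to hundreds of mg gallic acid equivalents per litre, and this tends to rise as proteolysis continues in the fridge.

Compare that with your dose. The extract represents about 14 g powder per litre, so adding 1% of that liquid supplies the equivalent of about 140 mg powder per litre of kefir. That means roughly 100 mg/L of phenolics for a concentrated commercial powder, or nearer 10 mg/L for ground seed. Grape seed tannins also bind casein strongly, so much of this will leave with the pellet. The milk background will probably dominate what remains.

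For illustration, if day 1 comprises 150 mg/L from kefir and 20 from extract, halving the extract takes you from 170 to 160. A rise of just 7% in the background would erase that drop.

So expect day 14 to look about the same as day 1, or somewhat higher, despite the real loss. Add a plain kefir to each batch and subtract it at each time point, bearing in mind that the extract may itself alter proteolysis. To see the halving convincingly, extract the whole kefir, curd included, with acidified aqueous acetone, check spike recovery, and measure catechin, epicatechin and procyanidins by HPLC.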